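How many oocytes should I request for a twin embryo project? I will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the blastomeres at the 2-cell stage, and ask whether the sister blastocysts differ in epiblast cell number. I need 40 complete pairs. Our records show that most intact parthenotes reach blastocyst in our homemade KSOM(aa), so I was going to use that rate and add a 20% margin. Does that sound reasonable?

Don't fix the number yet. Separated parthenote blastomeres can largely fail in KSOM(aa) that supports intact parthenotes and even split fertilized embryos. Neither group predicts your yield, and a 20% margin could fall far short.

Start with a commercial single-step human IVF medium, such as SAGE 1-Step, and pilot it against another, such as G-TL. Give each about 25 split parthenotes from shared activation batches, with intact controls alongside. Split within five hours of first cleavage. Grow each cell in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

Then request 40/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, q is the fraction of surviving pairs giving two blastocysts, and r is pair recovery through imaging. Use a lower confidence bound for q.

The evidence comes from one laboratory and the cause is unknown, so add a KSOM(aa) arm if you want to check your own batch.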